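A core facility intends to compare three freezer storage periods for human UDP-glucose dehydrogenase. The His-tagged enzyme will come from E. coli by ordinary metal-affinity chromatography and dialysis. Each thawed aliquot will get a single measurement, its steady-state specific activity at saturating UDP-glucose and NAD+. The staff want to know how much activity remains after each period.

**When does ordinary purification of this enzyme mislead?**
It misleads in Km, lag, binding or structural studies, because the inhibitor UDP-4-keto-xylose remains bound. Such work calls for an on-column wash with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2.

**Does that affect the facility's readout?**
No. Steady-state specific activity with saturating substrates comes out much the same for washed and unwashed enzyme, and nothing else is being measured.

**How should the staff proceed?**
They should keep their usual purification and compare the aliquots using the linear slopes that follow any initial lag.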